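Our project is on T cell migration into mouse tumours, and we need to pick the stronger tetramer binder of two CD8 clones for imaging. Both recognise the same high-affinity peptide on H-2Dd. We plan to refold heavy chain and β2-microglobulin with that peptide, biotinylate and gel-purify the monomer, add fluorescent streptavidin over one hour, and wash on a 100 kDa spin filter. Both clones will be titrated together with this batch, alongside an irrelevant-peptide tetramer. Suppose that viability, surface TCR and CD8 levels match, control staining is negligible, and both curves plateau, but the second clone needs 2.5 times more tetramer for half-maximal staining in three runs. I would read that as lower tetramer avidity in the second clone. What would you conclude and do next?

Let me start with what actually reaches the cells. Refolding gives peptide-loaded monomer along with aggregates and free peptide, and gel purification removes most of the unwanted material. A high-affinity peptide should stay bound through assembly. Gradual streptavidin addition favours full occupancy, and the 100 kDa filter retains tetramer while letting much of the spare monomer and residual peptide through. Some incomplete tetramers or aggregates may remain, so the nominal concentration could be wrong. Both clones see the same mixture, though, and a concentration error would move both curves without changing their ratio.

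Could the tetramer be binding something besides the TCR? I know that H-2Dd is a ligand for certain Ly49 receptors, which some CD8 T cells express. That binding should also appear with an irrelevant-peptide tetramer, assuming the usual control on the same allele, and yours is negligible. Carried-over peptide might load the cells' own class I molecules and provoke activation, but little should survive two size separations, and viability and surface TCR give no hint of a difference between clones.

At the cell surface, fewer receptors or less coreceptor could shift the curve, but TCR and CD8 levels match. Both curves plateau, so the midpoints are measured without extrapolation, and three runs make a pipetting accident unlikely. Differences in receptor clustering or CD8 engagement could still contribute. Those are part of a cell's tetramer avidity, however, and would matter only if you claimed a 2.5-fold difference in intrinsic TCR affinity. Nor does your choice depend on showing that the stronger binder enters tumours better, since that is a question for the imaging itself.

None of these alternatives gives me a reason to doubt the ranking or add an experiment. I agree, with good confidence, that the second clone has lower avidity for this tetramer under your staining conditions. Record the result as a 2.5-fold higher concentration for half-maximal staining, and take the first clone forward for imaging.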